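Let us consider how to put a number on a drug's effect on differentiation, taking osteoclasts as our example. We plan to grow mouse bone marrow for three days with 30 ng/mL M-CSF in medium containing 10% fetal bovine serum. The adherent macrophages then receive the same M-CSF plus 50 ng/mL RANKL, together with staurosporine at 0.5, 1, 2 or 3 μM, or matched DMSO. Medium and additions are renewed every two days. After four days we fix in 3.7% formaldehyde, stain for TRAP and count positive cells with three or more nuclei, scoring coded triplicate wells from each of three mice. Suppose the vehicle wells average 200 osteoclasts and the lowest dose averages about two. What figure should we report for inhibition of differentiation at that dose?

Going from 200 osteoclasts to two is a 99% reduction, but before I call that inhibition of differentiation, I need the precursors to have been alive and able to differentiate. A count of multinucleated TRAP-positive cells falls just as far if the well is empty.

So I ask what staurosporine does at this dose. It inhibits a wide range of kinases at low nanomolar concentrations, and roughly 0.5 to 1 μM is a standard way to induce apoptosis within hours to a day. Our lowest dose is already 500 nM, applied for four days with a renewal halfway. Marrow macrophages depend on kinase signalling from M-CSF to survive, and they usually need around three days of RANKL before much fusion occurs. Death should come well before the event we are counting.

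Could serum binding or M-CSF protect them? Binding would have to lower the free drug by something like a hundredfold, yet these doses routinely kill cells in 10% serum. M-CSF is unlikely to rescue them either, because the drug blocks its downstream survival signalling. Matched DMSO and coded scoring make the count trustworthy, but say nothing about why it fell. I would expect the treated wells to be nearly bare, with shrunken remnants, whereas a selective block would leave a healthy layer of mononuclear cells.

I would therefore report no figure for inhibition of differentiation. The supportable statement is that osteoclast numbers fell by 99% at 0.5 μM, almost certainly through precursor death. To look for a separate effect, I would repeat over roughly 0.1 to 100 nM, measuring total nuclei, viability and early caspase activation with and without RANKL, and calculate inhibition only at doses that leave survival close to that of the vehicle wells. There may prove to be no such window.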